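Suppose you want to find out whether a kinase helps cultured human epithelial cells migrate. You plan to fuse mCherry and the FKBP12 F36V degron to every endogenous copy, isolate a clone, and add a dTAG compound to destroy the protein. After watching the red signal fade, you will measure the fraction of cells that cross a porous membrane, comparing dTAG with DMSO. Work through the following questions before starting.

**Question 1. If the kinase disappears and migration is unchanged, may you call it dispensable?**

That comparison is not enough. Both groups carry the tag, so any harm it does is present in both. The parasite Toxoplasma shows how this can mislead. In a line with an mNeonGreen auxin-inducible degron on the kinase CDPK2A, fewer parasites glide than in the parent, and successful depletion lowers the fraction no further. Several other phenotypes still respond. Yet the kinase does contribute to gliding: with HA and the degron, the baseline is normal and depletion roughly halves it. Whether an mCherry fusion does anything similar in human cells is an open question, which makes this a reason to check your clone.

**Question 2. What should you build, and which groups should you measure?**

Your goal is the difference between treatments, so default to the degron with a short epitope such as HA. The price is losing live imaging and the red signal as a single-cell check of depletion. Confirm protein loss by immunoblot instead, working out the dose and time in your own cells.

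A short epitope is not guaranteed to help here and can have costs of its own. Whichever tag you use, put the untagged parental cells and the tagged clone through the same membrane assay, each with DMSO and dTAG. Complete at least three biological replicates. Compare the two DMSO groups first, and then compare the two responses to dTAG.

**Question 3. How do those comparisons decide your next move?**

Keep the clone if it migrates like the parent in DMSO, or if dTAG affects it more than the parent. In the latter case, mention that any low baseline may understate the kinase's contribution. An existing mCherry clone that passes can stay in use.

If the clone starts low and shows no such response, the experiment is inconclusive. Rebuild an mCherry clone with HA, or, if it already carries HA, test the kinase independently with CRISPR interference.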